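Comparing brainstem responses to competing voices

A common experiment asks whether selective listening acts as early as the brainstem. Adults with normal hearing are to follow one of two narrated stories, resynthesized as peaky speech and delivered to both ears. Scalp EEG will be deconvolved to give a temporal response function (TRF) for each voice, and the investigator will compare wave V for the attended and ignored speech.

An early latency in a TRF does not guarantee an early source. Pauses of only half a second elicit large, attention-sensitive cortical responses. Deconvolution distributes these over negative and positive lags as a slow offset, which may be misread as altered wave V.

The remedy is applied before deconvolution. With pauses capped at 500 ms, identify silences exceeding 490 ms in each unmixed track. Zero the filtered EEG during the silences of both talkers, leaving all samples in place. For each condition, calculate

`TRF = IFFT[Σ b·conj(X)·Y / mean(|X|²)]`

Here X is the spectrum of the talker's modeled auditory nerve activity, Y is the masked EEG spectrum, and b is inverse EEG variance normalized to sum to one. The sum and mean run over trials. Shift the result later by the model's latency.

Material needs equal care, because one narrator's stories can give unequal responses even in passive listeners. Each passage should appear in both roles, in counterbalanced order. Interpret wave V only when the passages match and the negative-lag baselines agree.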